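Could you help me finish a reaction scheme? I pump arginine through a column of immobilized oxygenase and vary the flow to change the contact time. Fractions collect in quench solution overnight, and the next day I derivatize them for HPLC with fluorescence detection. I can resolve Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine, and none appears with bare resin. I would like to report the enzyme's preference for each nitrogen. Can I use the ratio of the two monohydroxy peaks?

First find out whether that ratio changes in the collection tube. Dihydroxyarginine can revert to monohydroxyarginine without enzyme. If it loses the hydroxyl that went on first, an ordered enzyme will look unselective, and you will also underestimate double hydroxylation. Bare resin cannot reveal this because it makes no dihydroxyarginine. Steps 2 and 3 matter most.

1. Collect new fractions, quench them, filter out any leached protein and add a stable internal standard. Derivatize and inject a portion promptly, with the same delay each time. Calibrate each peak against a standard.

2. Leave the remainder capped and underivatized at room temperature. Derivatize and analyze further portions after several hours, a day and a week.

3. See which peaks rise as dihydroxyarginine falls. With the enzyme gone, those species must have a nonenzymatic source.

4. Assuming first-order decay, fit the dihydroxy concentration to D(t) = D₀exp(−kt). For each isomer, calculate f as the amount gained divided by the dihydroxyarginine lost.

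5. Estimate the breakdown contribution as f·k·∫D dt, covering time on the column and all waiting before derivatization. If the measured isomer clearly exceeds this, suspect another source. The estimate is rough because decay may differ before quenching.

6. Feed each monohydroxy isomer through the column to see which becomes dihydroxyarginine. Also examine your shortest contact times, where a breakdown product should lag behind the dihydroxy compound.

The evidence for reversion comes from one enzyme, and loss over a week does not establish loss overnight, so let your own checks decide. Breakdown is an unlikely explanation if the isomer precedes any dihydroxyarginine, or if dihydroxyarginine is stable during both reaction and handling. If the checks do point to breakdown, draw a dashed arrow from dihydroxyarginine to that isomer, labeled "proposed nonenzymatic breakdown." Add a direct arrow from arginine only with independent evidence.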